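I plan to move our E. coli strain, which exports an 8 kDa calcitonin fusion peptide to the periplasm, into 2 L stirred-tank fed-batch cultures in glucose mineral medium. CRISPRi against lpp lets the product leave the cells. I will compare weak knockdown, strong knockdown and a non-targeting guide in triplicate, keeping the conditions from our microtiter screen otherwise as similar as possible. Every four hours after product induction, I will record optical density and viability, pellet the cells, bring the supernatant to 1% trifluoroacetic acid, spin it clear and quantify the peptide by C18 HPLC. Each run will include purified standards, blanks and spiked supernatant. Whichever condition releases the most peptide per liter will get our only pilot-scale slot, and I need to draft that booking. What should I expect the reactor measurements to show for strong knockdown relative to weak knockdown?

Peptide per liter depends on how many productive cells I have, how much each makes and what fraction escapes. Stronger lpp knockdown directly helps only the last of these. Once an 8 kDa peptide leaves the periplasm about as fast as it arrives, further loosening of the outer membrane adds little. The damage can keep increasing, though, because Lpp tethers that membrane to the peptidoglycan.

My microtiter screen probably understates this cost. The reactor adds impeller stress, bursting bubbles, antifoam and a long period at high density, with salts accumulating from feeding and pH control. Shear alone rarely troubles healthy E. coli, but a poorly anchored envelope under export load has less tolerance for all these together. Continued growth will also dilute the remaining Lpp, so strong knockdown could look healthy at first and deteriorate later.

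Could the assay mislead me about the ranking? It could if the released peptide behaves differently from the standard I spike in. The standard is freely dissolved, but a poorly anchored outer membrane sheds vesicles, and a periplasmic product could leave inside them. Trifluoroacetic acid is not a detergent, so I cannot assume it opens them. They may simply precipitate and take the peptide into the pellet while the spike gives a perfect peak.

The most depleted cells should shed the most vesicles. I should therefore be prepared for strong knockdown to look worse than weak by HPLC even if it releases more. My viability counts will show whether those cells are suffering, but poor viability would make a falsely low titer all the easier to believe.

Before awarding the slot, I will measure the same early, middle and late reactor samples by Tricine SDS-PAGE, using whole supernatant heated in SDS with no acid step and purified peptide for calibration. I will trust HPLC only if it matches. Otherwise, the condition with the most intact peptide per liter by gel gets the booking.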